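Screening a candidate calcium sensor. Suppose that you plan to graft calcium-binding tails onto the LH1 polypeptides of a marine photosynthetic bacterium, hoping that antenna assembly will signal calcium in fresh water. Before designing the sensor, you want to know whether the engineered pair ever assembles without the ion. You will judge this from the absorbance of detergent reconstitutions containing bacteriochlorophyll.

Most people would borrow the wild-type buffer, but it may not suit the engineered pair. An LH1 chimera can assemble weakly without calcium near 0.02 M ionic strength yet seem strictly calcium-dependent at 0.06 M. I'd suspect your pair of the same trick, so my first try would be 50 mM Tris, pH 8.5, without salt. Skip phosphate, since it precipitates calcium. Run duplicates with and without 5 mM CaCl₂, then repeat with 45 mM NaCl. If calcium-free LH1 appears, treat any calcium gain as enhancement and design for a nonzero blank.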